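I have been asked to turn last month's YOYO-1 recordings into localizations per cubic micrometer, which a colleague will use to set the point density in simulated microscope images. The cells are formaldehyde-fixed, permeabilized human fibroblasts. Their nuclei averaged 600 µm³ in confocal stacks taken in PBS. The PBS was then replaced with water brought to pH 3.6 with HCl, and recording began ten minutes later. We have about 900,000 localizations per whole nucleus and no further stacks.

Dividing 900,000 by 600 gives 1,500 per µm³, but that pairs a count made in acid with a volume measured in PBS. I might have expected swelling in plain water. In fact, fixed nuclei moved suddenly to this pH lose roughly 40% of their volume within ten minutes.

Without paired stacks, my estimate of the density during recording is N/(0.6 × V), or 900,000/360 = 2,500 per µm³. I will send that value and state the volume behind it. The factor rests on little evidence from one human cell line, so I should check it by measuring spare nuclei before and after the same exchange.

Rescaling cannot be trusted to recover fine structure. If the simulation needs that, I will seal newly stained cells in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. After three to five hours, a parallel preparation should approach pH 3.7. This slow descent distorts nuclei much less and gives better localizations, and the 0.6 factor would no longer apply.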